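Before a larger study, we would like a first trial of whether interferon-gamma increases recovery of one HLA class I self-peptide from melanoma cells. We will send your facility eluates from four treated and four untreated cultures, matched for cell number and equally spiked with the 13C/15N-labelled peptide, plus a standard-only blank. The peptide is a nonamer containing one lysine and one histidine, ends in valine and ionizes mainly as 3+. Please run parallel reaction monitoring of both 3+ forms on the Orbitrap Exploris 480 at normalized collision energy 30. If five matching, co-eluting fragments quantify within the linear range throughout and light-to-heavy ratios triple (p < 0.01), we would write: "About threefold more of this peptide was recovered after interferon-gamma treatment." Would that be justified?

The claim concerns the amount of peptide recovered, so the question is whether anything between the eluate and the readout could triple the light-to-heavy ratio without a matching change in that amount.

Losses during cell lysis and HLA capture occur before the spike and are not corrected by it. They are, however, part of recovery, and the sentence makes no claim about surface density or mechanism. Increased HLA expression would be a legitimate cause.

Once mixed, the light and heavy forms share the same chemistry. Adsorption, degradation or chemical modification should remove equal fractions of each. Because 13C/15N labelling preserves retention time, both also experience the same ion suppression. The lysine, histidine and amino terminus account for the 3+ charge, and any matrix-driven shift towards 2+ affects both forms equally.

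At isolation, the triple charge narrows their separation. A labelled valine would give about 2 m/z, and a labelled lysine about 2.7 m/z. A wide window could admit both precursors, allowing fragments that lack the label to contribute to the wrong channel. Heavy signal entering the light channel would appear in the standard-only blank, as would unlabelled impurity in the standard, and a constant contribution of either kind would shrink the fold change. Light signal entering the heavy channel would also shrink it. Such cross-talk would additionally make labelled and unlabelled fragments disagree, contrary to the stipulated match.

During fragmentation, a 3+ peptide ending in valine may give a weak y series, and collision energy 30 may not be optimal. Both forms nevertheless fragment alike, and five quantifiable fragments would show that the setting was adequate. An interferon-induced interfering peptide is very unlikely to reproduce both their pattern and their co-elution. Quantification within the linear range throughout excludes saturation and a noise-floor denominator, while four cultures per group at p < 0.01 support an approximate effect in a first trial.

None of these routes plausibly creates a false threefold increase. Run the experiment as planned; if those results are obtained, the sentence is justified as written.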